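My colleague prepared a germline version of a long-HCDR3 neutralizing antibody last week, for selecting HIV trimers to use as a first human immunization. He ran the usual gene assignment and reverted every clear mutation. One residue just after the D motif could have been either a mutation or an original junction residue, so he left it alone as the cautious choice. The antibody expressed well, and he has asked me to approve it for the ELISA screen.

I would hold the screen. Leaving that residue mature may help binding and let poor trimers pass. Simply substituting the D-encoded residue is no remedy, since vaccinees form their own junctions and may usually carry something else.

He should query several unexposed donors' deep repertoires for long HCDR3s with the same reverted D-J stretch and spacing, using a wildcard at that site. After counting each clonotype once per donor, he should adopt the commonest of all twenty amino acids, checking that it recurs across donors. Weaker binding would be no reason to change it back.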